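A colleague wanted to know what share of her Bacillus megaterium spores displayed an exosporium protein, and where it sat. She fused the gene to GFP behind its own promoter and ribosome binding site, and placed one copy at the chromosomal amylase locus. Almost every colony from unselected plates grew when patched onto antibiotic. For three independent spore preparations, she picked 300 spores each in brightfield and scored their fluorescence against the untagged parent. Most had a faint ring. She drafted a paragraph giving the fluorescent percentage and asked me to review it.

A fluorescent spore is the end of a chain of events. The mother cell expresses the fusion, and the protein matures, assembles on the spore and stays attached. A resistant colony shows only that a viable spore carried the marker.

That difference matters when a fusion is on a replicating plasmid. Many spores can then be dark even with more than 99% marker retention, for reasons that remain unestablished, and the percentage needs comparing with that of an integrated strain. Her fusion is already a single chromosomal copy, so this concern does not apply. Faint labeling of most spores fits such a construct, which typically labels over nine in ten, although that expectation rests on exosporium proteins in one species.

I followed her analysis through, and it should go ahead as she planned.

1. Choose the spores in brightfield, as she did, so that dark ones have the same chance of being counted as bright ones.
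2. Set the threshold with untagged spores imaged at the same settings, which accounts for autofluorescence.
3. For each preparation, calculate p as the number of fluorescent spores divided by the number scored, n.
4. Attach the standard error, sqrt(p(1 − p)/n). With 300 spores and p near 0.9, this would be a little under two percentage points.
5. Show all three preparations, because counting error does not include variation between batches.
6. Describe the rings and any other patterns separately, as shares of the labeled spores.

Her native promoter and ribosome binding site were also the right choice, since exchanging these can alter localization. She makes no claim that the fusion can replace the native protein, which would require a test in a deletion mutant. I told her that the percentage stands as a measurement of labeling in this strain and that she could send the paragraph as written.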